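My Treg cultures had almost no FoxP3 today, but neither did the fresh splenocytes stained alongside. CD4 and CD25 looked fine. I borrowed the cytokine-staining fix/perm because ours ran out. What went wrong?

The borrowed fix/perm is almost certainly responsible. Cytokine kits typically use formaldehyde and saponin, which work well for cytoplasmic proteins but give poor staining of nuclear FoxP3. Surface CD4 and CD25 would be unaffected. Fresh splenocytes should have FoxP3 in roughly 10 to 15% of CD4 cells, so their failure means today's result tells you nothing about your cultures.

Repeat with a transcription factor kit, such as the eBioscience Foxp3 set or BioLegend True-Nuclear. After viability and surface staining, fix in freshly diluted fixative for 30 to 60 minutes and wash twice in the matching perm buffer. Stain for FoxP3 in that buffer for 30 to 60 minutes at room temperature, then wash twice more. Use unfixed cells, as refixing today's samples is unreliable. If you need to wait for a kit, the remaining cultures should keep for a couple of days with fresh medium and about 100 U/ml IL-2.

Try splenocytes first, looking for a distinct FoxP3-positive population that includes most of the CD25-bright CD4 cells. If that still fails, suspect the antibody or its detection. Capture beads will quickly show whether the fluorochrome and channel work, and if they do, borrow a proven vial of an anti-mouse clone such as FJK-16s.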